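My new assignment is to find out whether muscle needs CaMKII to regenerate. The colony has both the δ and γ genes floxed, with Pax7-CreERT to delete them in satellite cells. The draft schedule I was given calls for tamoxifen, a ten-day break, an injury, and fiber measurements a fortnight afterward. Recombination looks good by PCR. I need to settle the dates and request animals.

What will those cells contain on injury day? PCR only tells me about DNA. Quiescent cells hardly divide, and CaMKII may linger in them for at least three months, so normal repair could just reflect leftover kinase. Lengthening the break won't reliably help. The evidence for persistence is thin, but I can check by blotting freshly sorted cells.

I need the cells to divide before the repair that I score. Every genotype will get tamoxifen six days running, then weekly through week 8. I'll pilot that if the mice start older than four weeks. Cardiotoxin at week 8, followed by eight weeks of healing, should deplete the protein.

I must request an extra cohort for week 16, to blot myoblasts from the healed muscle against Cre-only controls and record baseline fiber size and Pax7 counts. If a band remains, I'll look for fibroblasts or unrecombined cells. Only when it's gone will I reinjure the same muscle, harvesting 14 days later.

Fibers may be only a tenth or so smaller, so I'll budget eight mice per group for that harvest.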